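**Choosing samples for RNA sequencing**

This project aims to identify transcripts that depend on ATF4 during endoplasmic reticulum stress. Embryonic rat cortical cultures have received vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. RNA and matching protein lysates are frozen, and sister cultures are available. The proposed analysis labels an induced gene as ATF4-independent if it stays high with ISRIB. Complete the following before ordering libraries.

1. Blot the matching lysates for ATF4, because the analysis assumes it has fallen. Under these conditions, ISRIB tends to spare neuronal ATF4 while partly restoring translation, so true targets could be labeled independent.
2. Repeat the treatments in sister cultures, adding thapsigargin with 2 µM GSK2606414. This PERK inhibitor should strongly lower ATF4, providing a contrast that ISRIB may not.
3. Treat HEK293 cells alongside them. Active ISRIB blocks ATF4 there, which verifies the stock.
4. Co-stain ATF4 and the neuronal marker MAP2. Non-neuronal cells also lose ATF4 with ISRIB, so a decrease in bulk RNA could come from glia.
5. Image new protein synthesis using homopropargylglycine. Recovery in neurons demonstrates drug activity even when ATF4 persists.
6. Base the gene list only on a treatment that demonstrably lowered neuronal ATF4. Evidence for ISRIB sparing it is limited and reports conflict, so your own staining decides. If you use the PERK inhibitor, call the hits PERK-dependent until ATF4 knockdown confirms them, because PERK controls other outputs too.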